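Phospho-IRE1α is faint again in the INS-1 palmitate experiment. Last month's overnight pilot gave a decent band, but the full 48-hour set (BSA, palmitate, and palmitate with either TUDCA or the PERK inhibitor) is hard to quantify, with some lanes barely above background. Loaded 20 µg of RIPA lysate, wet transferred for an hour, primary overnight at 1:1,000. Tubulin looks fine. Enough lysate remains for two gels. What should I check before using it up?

My best bet is timing: IRE1α phosphorylation may have peaked by your overnight point, and by 48 hours the most stressed INS-1 cells may have detached. Check these in order:

- Compare palmitate alone with BSA on your existing blot. Faint BSA and TUDCA lanes are expected. If palmitate is also weak and you saw floaters, harvest earlier.
- Confirm that the RIPA contained fresh phosphatase inhibitors and wasn't repeatedly thawed. Tubulin won't reveal dephosphorylation, and only fresh lysate will fix it.
- Stain the old membrane for total protein around 110 to 130 kDa, since tubulin transfers more easily than IRE1α.

Then run one 7.5% gel with 40 µg per lane if volume allows, including any pilot lysate and a fresh positive control (1 µM thapsigargin, 2 to 4 hours). Transfer cold at 100 V for 90 minutes in 10% methanol, block in 5% BSA/TBST, and use fresh primary and sensitive ECL. Reprobe for total IRE1α.

If thapsigargin is faint too, troubleshoot the antibody on control lysate. If only the 48-hour samples are faint, use the last gel for CHOP and cleaved caspase-3, and repeat at 6, 16 and 24 hours. Collect RNA alongside for Xbp1 splicing, which is usually a more dependable measure of IRE1 activity.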